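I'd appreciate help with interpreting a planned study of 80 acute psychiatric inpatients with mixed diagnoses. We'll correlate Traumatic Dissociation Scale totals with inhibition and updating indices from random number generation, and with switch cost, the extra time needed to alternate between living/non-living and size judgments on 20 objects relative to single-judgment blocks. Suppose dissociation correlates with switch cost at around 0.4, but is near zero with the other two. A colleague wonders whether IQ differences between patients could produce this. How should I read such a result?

Let's draw IQ with arrows to dissociation and to switch cost. To produce 0.4 alone, it would need to correlate at roughly 0.63 with each, which is implausibly strong for a symptom questionnaire and a brief difference score. We would also expect it to show up in the other tasks, especially updating, which is generally more closely tied to intelligence than switching is. Random generation indices are noisy, so their null results aren't decisive, but the pattern points away from IQ.

Now we ask where the subtraction method comes from. It was developed largely in healthy, accurate responders with fairly similar speeds, and it assumes that subtracting the single-task time removes general slowness. Acute inpatients vary much more because of sedation, depression and psychosis. Someone who is 50% slower at everything also has a 50% larger raw cost, and paced random generation might not register that slowing.

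How much could that contribute? As a rough illustration, if slowness correlates 0.3 with dissociation and 0.5 with cost, adjusting for it takes our 0.4 to about 0.3. Erasing the association would again require very strong links. We can check using the ratio of alternating to single-task time, alongside error rates, medication and diagnosis.

The method also assumes that people easily remember both rules and whose turn it is. Patients may not, so our cost includes keeping track of the task as well as switching. That affects how narrowly we name the ability.

We should read the result as a moderate association between dissociation and difficulty alternating between tasks, with a rough 95% interval of 0.2 to 0.57, and IQ is an unlikely explanation. We would report the speed-adjusted result beside it. Calling it selective to switching needs a direct comparison of the correlations, since estimates near zero in 80 patients still allow associations of about 0.2.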